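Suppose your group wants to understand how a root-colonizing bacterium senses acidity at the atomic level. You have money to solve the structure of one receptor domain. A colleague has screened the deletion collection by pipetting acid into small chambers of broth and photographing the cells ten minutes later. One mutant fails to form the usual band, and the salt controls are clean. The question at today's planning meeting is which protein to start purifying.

Film the mutants escaping from a tiny, steady acid source before you choose a protein. Your whole structural project rests on that assignment, and the photographs cannot secure it. A pipetted dose can lower the pH of all the broth, sometimes by about two units. A mutant that makes no band there may still flee a gradient as well as wild type. Salt controls miss this, as does complementation, because neither separates gradient from background.

So deliver 25–100 mM HCl from a microinjection needle at roughly 0.4 picoliters per minute, leaving bulk pH unchanged. Record five seconds of baseline and up to 30 seconds of response, at least three times per strain. Count nearby swimmers relative to baseline, using a motile, nonchemotactic control to check for flow.

Now compare single and combined deletions. If escape vanishes only when two receptors are missing, you have two candidates. If your original mutant escapes faster, its receptor may be a modulator. Spend the money on a receptor that supports immediate escape, remembering that even this does not prove it binds protons itself.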